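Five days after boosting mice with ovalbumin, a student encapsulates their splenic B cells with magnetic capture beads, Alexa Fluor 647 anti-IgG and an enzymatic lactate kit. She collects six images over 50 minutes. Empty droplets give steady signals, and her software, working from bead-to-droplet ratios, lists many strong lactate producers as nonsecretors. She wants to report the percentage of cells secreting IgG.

**Why might those nonsecretor calls be wrong?**
With the kit present, many live B cells destroy the dye. Empty droplets stay stable, and ratios can disguise the damage.

**What should she do first?**
She should run the same cells with and without kit, calculating 100 × (first − lowest later) / first from whole-droplet intensities. Losses exceeding the occupied, kit-free median plus three standard deviations mark IgG as unmeasurable.

**Can she simply delete those cells?**
No, because the remainder underrepresents strong lactate producers. She should report their fraction and, if it is substantial, quote the kit-free secretor percentage.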